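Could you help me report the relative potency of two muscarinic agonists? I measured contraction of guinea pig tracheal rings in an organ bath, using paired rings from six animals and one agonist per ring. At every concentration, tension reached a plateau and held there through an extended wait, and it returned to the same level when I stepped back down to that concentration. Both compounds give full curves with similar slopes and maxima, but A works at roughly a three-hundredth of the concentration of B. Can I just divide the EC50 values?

A potency ratio depends on the time of reading when one agonist's response is still developing after the other's has settled. This is a real risk with accumulating signals, such as a reporter enzyme collected from culture medium, particularly when the compounds act at very different concentrations. Those assays need full curves at several times and an onset check at equally effective doses before the gap can be interpreted.

Your tension readings, however, held steady at every concentration and reached the same level from above and below. That shows the responses had equilibrated, so waiting longer would give neither agonist an advantage. You can divide the EC50 values, using the data you already have.

1. Subtract each ring's resting tension from its plateau readings, and express the responses consistently, for example as a percentage of that ring's maximum. Keep the unscaled maxima so that you can show they were similar.

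2. Fit a logistic curve against log concentration for every ring. Look over the fits to confirm that they follow the points and that both ends are well defined.

3. Within each animal, calculate d = log10(EC50_B) − log10(EC50_A). If an animal supplied several rings per compound, average their log values first, because the animal is your independent unit.

4. Take the mean of the six differences. Its 95% confidence interval is the mean plus or minus 2.57 times the standard error, where the standard error is the standard deviation of d divided by the square root of six.

5. Raise ten to the power of the mean and of each limit. These are your potency ratio and its confidence interval.

Report that single ratio together with each agonist's EC50, slope and maximum. In the methods, name the tissue and bath conditions, and state that responses were measured at steady state.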